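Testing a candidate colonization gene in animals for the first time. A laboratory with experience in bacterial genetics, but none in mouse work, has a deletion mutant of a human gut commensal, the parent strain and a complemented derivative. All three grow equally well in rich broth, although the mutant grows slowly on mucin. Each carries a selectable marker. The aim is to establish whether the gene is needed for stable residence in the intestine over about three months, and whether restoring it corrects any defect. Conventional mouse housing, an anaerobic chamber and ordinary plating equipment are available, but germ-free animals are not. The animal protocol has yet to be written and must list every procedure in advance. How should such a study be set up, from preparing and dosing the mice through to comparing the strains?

I would compete the mutant against the parent, and separately the complemented strain against the parent, in antibiotic-pretreated mice. Competition controls for variation between animals and reveals modest defects. First confirm that the markers are distinguishable, stable and neutral, and that complementation restores growth on mucin. Use a chromosomal complement, since plasmids are often lost over three months.

Pilot the parent in about six mice for four weeks, because human commensals often colonize conventional mice poorly. For a streptomycin-resistant E. coli, 5 g/L streptomycin in drinking water is standard. For anaerobes such as Bacteroides, try about a week of antibiotics and a two-day washout. If the parent disappears, use continuous selection that all three strains resist, accepting an altered microbiota. Check that baseline feces give blank selective plates.

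For the main study, acclimatize six to eight week old C57BL/6 mice for a week. Start with about ten per group in five cages, both sexes, split across two runs, and refine numbers from the pilot. Gavage about 1e8 CFU of a 1:1 mixture in 100 µL, prepared in reduced PBS for anaerobes, and plate the inoculum. Add single-strain groups to establish an outright requirement, since a mutant that loses in competition may persist alone.

Plate weighed pellets on days 1, 3 and 7, then weekly to week 12. Keep fecal-negative mice to the end, because a strain can persist inside without detectable shedding, exaggerating a defect or hiding rescue. To check this for your organism, plate a final pellet and weighed contents of the proximal small intestine, ileum, cecum and colon separately from every mouse, recording each detection limit. Include washed colonic mucosa, given the mucin phenotype.

Divide each output ratio by the input ratio and analyze the logs, accounting for cage and repeated sampling and treating negatives as censored. A falling mutant ratio with a complemented ratio near one supports the gene's role. Judge final residence and rescue segment by segment, separately from shedding, since a defect can be regional and rescue can look partial in feces yet be nearly complete inside.

The protocol should list ear marking, antibiotics, gavage and optional redosing, pellet collection, weighing, humane endpoints, euthanasia and gut segment harvest from all mice, alongside biosafety approval. Include the pilot, fallback regimen and an optional low-fiber diet, which can expose mucin defects. Have facility staff perform or teach the gavage.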